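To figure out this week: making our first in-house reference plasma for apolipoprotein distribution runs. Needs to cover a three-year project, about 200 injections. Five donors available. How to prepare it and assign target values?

I'll make one pool from all five donors, freeze it in single-use aliquots at -80°C, and assign targets from 20 runs of our own method. Making 300 aliquots covers the 200 injections plus value assignment, repeats and overlap with the next lot. Assuming 200 µL injections, 300 µL each comes to 90 mL, so I need about 50 mL of blood per donor.

First I need consent, infection screening and lipid panels, leaving out anyone markedly lipemic. I'll collect fasting blood into EDTA, assuming that matches the study samples, and spin within an hour at 2,000 g for 15 minutes at 4°C. Then I'll respin, pool, and dispense into O-ring tubes on ice that day, mixing gently throughout. The tubes get numbered in fill order and split between two freezers.

Freezing can shift exchangeable proteins such as apoE and the apoCs, so targets must come from frozen aliquots, always thawed the same way. One fresh run on collection day will show any large immediate shift. Adding 10% sucrose is the alternative if a small trial freeze beforehand distorts the profile, but plain plasma better mimics study samples.

For targets, I'll spread the 20 runs over at least ten days, including early, middle and late tubes to check uniformity. With fraction boundaries fixed, I'll record the mean and SD of each protein's amount and percentage in each class, plus recovery against whole plasma. One result beyond 2 SD is a warning, while one beyond 3 SD or two consecutive beyond 2 SD on the same side means investigating. The distribution targets will be method-specific, though a clinical lab can anchor total apoA-I, apoB and cholesterol.

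I'll chart every run and overlap old and new columns and kit lots. Keeping 20 aliquots in vapor-phase nitrogen will help me tell whether any later drift comes from the pool or the assay. If we measure apoF, it can leave LDL over months at -80°C and elute near 96 kDa, which a trial freeze would miss. I'd set its LDL target on the sum of those two peaks and check that the sum holds steady.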